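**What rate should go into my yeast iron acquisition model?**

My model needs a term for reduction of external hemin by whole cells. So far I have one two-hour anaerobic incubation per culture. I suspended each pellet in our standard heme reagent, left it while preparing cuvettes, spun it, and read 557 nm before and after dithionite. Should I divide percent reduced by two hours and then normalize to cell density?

**Accepted answer:** Remeasure before fitting anything. If your reagent is the common 40% pyridine mixture, ferrous signal was accumulating while you prepared cuvettes, probably as injured membranes let reductants escape. Your model would credit that to living cells, and there is no established factor for removing it.

Repeat under anaerobic conditions without ferricyanide. Strip the bound hemin with 600 µL of 10% pyridine in 0.2 M NaOH, allowing only 1–2 minutes before spinning out the yeast. Signals stay fairly level at this strength despite the alkali. Only the separated liquid gets more pyridine: 500 µL extract, 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH make 20%.

Confirm that successive scans of the sealed cuvette agree, then add dithionite. Your percentage is 100 times the ratio of corrected A557 before and after that addition.

Collect several incubation times and fit a slope with a free intercept, since up to about a fifth can appear reduced at the outset. Check that this slope scales with cell number, then normalize it for your model.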